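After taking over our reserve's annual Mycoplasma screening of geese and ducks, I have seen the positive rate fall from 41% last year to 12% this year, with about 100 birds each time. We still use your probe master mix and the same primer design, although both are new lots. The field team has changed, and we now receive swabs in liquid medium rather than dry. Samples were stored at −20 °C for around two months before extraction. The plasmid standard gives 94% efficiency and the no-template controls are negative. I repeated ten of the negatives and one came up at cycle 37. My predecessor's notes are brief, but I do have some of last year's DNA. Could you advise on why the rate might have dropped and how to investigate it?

My best bet is the change in sampling, particularly where the birds are being swabbed. Goose mycoplasmas are found mainly in the cloaca and genital tract, so a switch from cloacal to throat swabs could explain the whole drop. The best site is less certain for ducks, so look at their results separately. Ask both teams exactly what they swabbed and how. If the site changed, resampling is the fix.

The liquid medium is the next suspect. Extracting 200 µl from 3 ml uses only about 7% of the material, costing roughly four cycles compared with extracting a whole dry swab. Your cycle 37 result would fit loads near the detection limit, although one late signal proves little. Vortex the swab in its medium, spin 1 ml at about 15,000 g for 15 to 20 minutes, and extract the pellet. Check the medium first, as this will not work with lysis or inactivating types. Two months at −20 °C is usually acceptable for PCR, unless samples thawed repeatedly, but use −80 °C in future.

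The new reagent lots are less likely, though good plasmid efficiency does not establish sensitivity in real samples. You can check this and inhibition on one plate. Run about ten of last year's positives, including weak ones, alongside the plasmid diluted to around ten copies per reaction. Add ten current negatives, neat and diluted 1:10, each with and without a plasmid spike.

If the old DNA amplifies as before, the reagents are fine. If it is consistently late, compare another lot, since the DNA could also have degraded. A delayed spike that recovers on dilution indicates inhibition, which calls for an extra cleanup. New positives after pelleting point to dilution by the medium.

If that leaves it unresolved, collect cloacal and throat swabs, both dry and in medium, from 20 to 30 birds. The drop is too large for chance alone, but compare species, age and season between years, and avoid reporting a true decline until the methods are shown to be comparable.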